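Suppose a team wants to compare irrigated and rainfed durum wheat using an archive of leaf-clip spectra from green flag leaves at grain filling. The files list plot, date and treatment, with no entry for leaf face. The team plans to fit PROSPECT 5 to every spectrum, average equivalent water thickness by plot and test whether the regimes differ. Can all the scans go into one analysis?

Each reading equals the leaf's upper-face value, plus an offset d if the lower face was scanned. A group with a fraction f of lower-face scans therefore shifts by f × d, and the treatment contrast shifts by the difference between the two groups' shifts.

For a 1600 nm index, d is positive in these leaves, so unknown fractions could distort the contrast. This team, however, is using equivalent water thickness, which separates the regimes in this material with no detectable d. The fractions therefore drop out for practical purposes. Pool the scans and compare the plot means as planned.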